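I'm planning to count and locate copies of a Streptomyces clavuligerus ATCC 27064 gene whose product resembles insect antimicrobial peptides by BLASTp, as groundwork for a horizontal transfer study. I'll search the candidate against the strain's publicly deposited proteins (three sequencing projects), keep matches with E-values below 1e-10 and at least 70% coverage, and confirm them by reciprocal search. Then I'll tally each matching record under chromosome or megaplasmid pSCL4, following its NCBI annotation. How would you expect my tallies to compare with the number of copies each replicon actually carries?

I need to separate what is being counted, protein records, from what is wanted, physical loci. Three projects sequenced the same strain, and each can deposit the same gene under its own accession. All those records would pass the E-value and coverage filters, and reciprocal searching would confirm them because they really are the same protein. Just one repeated record would make a single-copy gene look duplicated, and repetition is likely here. Merging identical sequences would not fully solve it, since real duplicates can be identical and one locus can be annotated with different start codons.

Then I wonder about location. The megaplasmid pSCL4 is linear and about 1.8 Mb, and draft assemblies need not identify its fragments as plasmid. A record on an unplaced scaffold could therefore be tallied as chromosomal simply because it lacks a plasmid label. One plasmid gene could then appear on both replicons, suggesting a movement between them that never happened. Whether that affects this gene depends on its particular scaffolds.

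Could missed annotations offset the excess? Short peptide genes are easily overlooked, so one project might omit it. That would make the inflation uneven, and it means I cannot simply divide by three.

I expect the total tally to exceed the true copy number, by up to roughly threefold if every project annotated the gene, and possibly more if both GenBank and RefSeq records are included. The split between replicons may also be wrong, most plausibly through false chromosomal copies. I would search one complete, replicon-resolved assembly with tBLASTn and BLASTn, count distinct coordinates, and map the other projects' hits onto it using their flanking DNA. Records landing at the same position count as one copy, assigned to the replicon on which that position lies.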